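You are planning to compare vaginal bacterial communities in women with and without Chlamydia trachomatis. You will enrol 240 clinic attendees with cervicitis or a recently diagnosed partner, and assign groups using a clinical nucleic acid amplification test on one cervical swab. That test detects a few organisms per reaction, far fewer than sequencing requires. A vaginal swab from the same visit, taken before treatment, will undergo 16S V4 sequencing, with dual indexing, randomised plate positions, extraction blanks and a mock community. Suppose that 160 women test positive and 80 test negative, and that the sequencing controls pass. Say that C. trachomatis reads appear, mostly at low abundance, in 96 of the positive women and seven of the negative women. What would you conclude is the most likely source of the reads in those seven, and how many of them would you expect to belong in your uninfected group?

Low counts in women who were negative by a far more sensitive test could be stray reads, especially with 160 positive samples in the study. But dual indexing limits misassignment, and transfer between wells frequent enough to affect seven of 80 negatives would probably have touched the blanks or mock community too. Most positive samples also contain little chlamydial DNA to donate. Sporadic transfer remains possible, but it is a weak explanation for all seven. Misclassification seems less likely still, since ordinary vaginal bacteria have very different V4 sequences.

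Does the clinical test's sensitivity rule out infection? Its detection limit describes organisms that reach the reaction, and it received a cervical swab, whereas sequencing received a vaginal one. A cervical swab can collect too few infected cells, and a vaginal swab can pick up organisms shed from the urethra or carried from the rectum. These women also have cervicitis or an infected partner, and two thirds tested positive. In such a population, even a small miss rate puts many infections among the negatives.

I can check whether the required miss rate is reasonable. Sequencing found 96 of 160 known positives, or 60%. If it detects missed infections equally well, seven detections imply about twelve infected women among the 80. The cervical swab would then have caught 160 of 172 infections, or 93%, which is entirely plausible for one specimen from one site. The estimate is rough, since missed infections may have lower loads, but it requires no unusual failure.

Keeping those women as uninfected would tend to blur the community comparison, and deleting their reads as contamination would erase the evidence. The same arithmetic suggests that about five more infections remain among the other 73.

I conclude that the reads most likely come from real infections missed by cervical sampling. I expect only about one of the seven, possibly none, to belong in the uninfected group, with moderate confidence. I would hold all seven out and test their vaginal material with an independent, chlamydia-specific assay.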